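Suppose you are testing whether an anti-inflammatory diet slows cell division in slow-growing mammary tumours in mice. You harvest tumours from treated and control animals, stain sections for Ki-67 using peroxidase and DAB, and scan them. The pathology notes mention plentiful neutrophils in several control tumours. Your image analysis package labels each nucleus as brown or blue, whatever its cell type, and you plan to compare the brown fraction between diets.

Ask yourselves what would happen if the diet only removed neutrophils. Because they do not divide, you might predict that the index would rise. Yet neutrophils can turn faintly brown without expressing Ki-67. If they pass the threshold more often than tumour cells, your controls are inflated, and the diet looks antiproliferative. Expressing all positives per area preserves that error.

So look at the neutrophils first. If they are blue, dilution is your concern. If they are tan, measure DAB at each nuclear centre and separate strong, moderate, weak and negative classes. Begin with strong below 70 on a 0–255 scale, zero being darkest. Tune this on inflamed sections until it excludes neutrophils but keeps clearly labelled tumour nuclei, and use it for both diets.

Your main endpoint becomes strong nuclei per mm² of tumour. Keep the other classes, which include some cycling cells. Verify by hand counting, and reanalyse without heavily inflamed tumours. This approach is borrowed from canine tumours and is not proven tumour-specific, so check it with cytokeratin and Ki-67 double labelling.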